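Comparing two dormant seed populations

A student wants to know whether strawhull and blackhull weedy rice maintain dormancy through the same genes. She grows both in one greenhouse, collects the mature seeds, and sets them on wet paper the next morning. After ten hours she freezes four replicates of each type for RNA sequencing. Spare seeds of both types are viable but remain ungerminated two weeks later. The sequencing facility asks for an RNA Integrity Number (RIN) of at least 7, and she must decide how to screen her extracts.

The facility's usual threshold is appropriate. It needs rethinking when one group has lost its dormancy through months of warm, dry storage. Such afterripened seeds can germinate fully and still give a RIN about two units below that of dormant seeds during early imbibition, so a cutoff of 7 may remove an entire treatment. The likely, though unproven, causes are damage during storage and the breakdown of stored transcripts as seeds move toward germination.

These seeds were wetted the day after harvest, and both types stayed dormant. Neither cause applies, and there is no reason to forecast a lower RIN for either group.

The student should extract the two types side by side, with both represented in every batch, and inspect each electrophoresis trace. She should apply the cutoff of 7 to all eight samples. If one falls short, she should check for thawing during grinding or RNase contamination and extract it again from spare frozen seeds. She can then prepare all libraries by the same standard method and compare expression as usual.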